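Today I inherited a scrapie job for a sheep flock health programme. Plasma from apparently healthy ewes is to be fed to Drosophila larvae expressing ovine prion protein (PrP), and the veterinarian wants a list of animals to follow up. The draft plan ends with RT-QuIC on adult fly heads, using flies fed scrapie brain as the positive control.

The samples are plasma, yet the control is brain. That control could pass while I miss every infected ewe, because infected blood can accelerate climbing loss and death in PrP flies without detectable seeding.

I will track climbing and survival, adding confirmed scrapie plasma, matched uninfected plasma and same-driver non-PrP flies. A ewe makes my list if per-vial climbing slopes fall significantly faster than uninfected controls in PrP flies only, even with negative fly RT-QuIC. Evidence in sheep is limited, so I will check blinded known samples and confirm positives independently.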